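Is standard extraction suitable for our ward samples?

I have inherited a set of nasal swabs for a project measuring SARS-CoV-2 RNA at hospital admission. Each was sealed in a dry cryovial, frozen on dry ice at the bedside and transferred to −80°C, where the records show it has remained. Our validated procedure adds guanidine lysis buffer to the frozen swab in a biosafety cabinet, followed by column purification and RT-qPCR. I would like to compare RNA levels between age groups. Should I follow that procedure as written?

Best answer: Yes, it suits these specimens.

The thing to ask about any nasal swab is how long its RNA spent warm in the company of active RNases. If the answer is days, as with swabs mailed in a simple salt medium, digestion at the laboratory cannot undo the damage. That is when it makes sense to issue tubes already holding proteinase K in water, which also allows heat treatment before the cap comes off.

Yours were frozen at the bedside and stayed frozen, so that warm interval never occurred. They will thaw in a buffer that denatures RNases, and your procedure already provides containment for opening them. Go ahead as follows.

1. Spread the age groups across extraction batches, so that a batch difference cannot masquerade as an age effect.
2. Take out only as many vials as you can handle promptly, and keep them on dry ice. Freezing pauses RNases without destroying them, so avoiding an early thaw matters most.
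3. Open the vials in the cabinet and treat them as infectious, because virus survives freezing too.
4. Add the specified volume of lysis buffer while each swab is still frozen. Recap, mix and allow the full validated contact time. Keep bleach away from guanidine waste.
5. Add your extraction control at the prescribed stage, and carry a blank and a positive control through every batch.
6. Bind, wash and elute according to the kit, using the same elution volume throughout.
7. Run RT-qPCR with your standards and no-template controls, and repeat any run whose controls fail. Store the remaining RNA at −80°C.

You can then convert Cq to copies and compare the groups in the usual way, allowing for time since symptom onset and variation in swabbing. No correction for transport loss is called for.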